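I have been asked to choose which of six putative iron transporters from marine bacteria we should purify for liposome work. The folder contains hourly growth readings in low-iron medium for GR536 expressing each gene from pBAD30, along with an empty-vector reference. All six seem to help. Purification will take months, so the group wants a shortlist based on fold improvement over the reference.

Before ranking anything, I need to grow that reference alongside untransformed GR536 and an inactive-insert construct. This host carries a ϕ80 prophage, and empty pBAD30 encourages it to lyse the culture. Interrupting the cloning site eases the damage, so all six genes could look useful without moving any iron. Dividing by a sick reference might send us off to purify six duds.

Hourly points can miss a collapse followed by regrowth. I will read every six minutes and inspect the stretch below OD600 0.25 on linear axes, with and without ample iron. A dip that survives supplementation argues against starvation. Around any stall, I will count viable cells and spot tenfold dilutions of cleared supernatant on a sensitive lawn, since decent growth can conceal plenty of phage.

If the empty vector fails, the inactive insert becomes my baseline, provided it tracks the untransformed host without collapsing. Only genes with an advantage specific to low iron will make the shortlist, which could end up empty. Uptake measurements must then settle whether they transport it.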